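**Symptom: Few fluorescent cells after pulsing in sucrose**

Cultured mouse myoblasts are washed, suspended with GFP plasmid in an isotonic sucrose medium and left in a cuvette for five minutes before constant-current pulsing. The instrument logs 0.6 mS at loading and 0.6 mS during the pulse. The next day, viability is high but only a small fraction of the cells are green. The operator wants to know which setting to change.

**Likely cause:** Healthy cells with little expression usually point to a pulse that is too mild, or to a problem with the DNA. Ordinary optimization is appropriate.

A wait in sucrose does cause trouble in living muscle. There, conductance climbs back within about five minutes, probably as tissue ions enter and the injected fluid disperses, and a fixed current then produces a weaker field. These cells are in a cuvette with no surrounding tissue, and the log shows the same conductance at loading and pulsing. No field was lost during the wait, so shortening it would recover none.

**Action:**

1. Check the plasmid's concentration, purity and integrity. Include a reporter preparation that is known to work, so that poor DNA is not mistaken for poor pulsing.
2. Use healthy, actively dividing cultures. Keep cell density, washing, sample volume, temperature and the five-minute incubation the same across samples.
3. Inspect the cuvette for bubbles, and confirm that the delivered current matches the setting. An instrument at its voltage limit will supply less than requested.
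4. Estimate the present field by dividing the recorded voltage by the electrode gap. Compare it with the supplier's starting range for this cell type and pulse duration.
5. Raise the current in modest increments across fresh aliquots, holding pulse length and number fixed. Include an unpulsed sample with DNA and a pulsed sample without DNA.
6. Return each aliquot to growth medium in the same way, and measure fluorescence and survival at the same time the next day.
7. Choose the setting that yields the most living, fluorescent cells. If survival falls before expression becomes adequate, step back and vary pulse duration or DNA concentration, one at a time.

Confirm the chosen conditions with a separate culture before adopting them for routine work.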